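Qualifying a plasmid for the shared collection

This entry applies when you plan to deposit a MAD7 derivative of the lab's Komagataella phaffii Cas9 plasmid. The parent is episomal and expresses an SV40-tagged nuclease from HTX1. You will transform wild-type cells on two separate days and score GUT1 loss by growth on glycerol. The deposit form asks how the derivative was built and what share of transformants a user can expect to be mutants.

The share of GUT1 mutants reflects the nuclease's nuclear localization signal and coding sequence as well as its guide. Human-codon MAD7 disrupts most clones on average with the yeast's Set7 signal, but only a few in a hundred with SV40. Exchanging only the enzyme therefore forfeits most of the editing.

1. Confirm that you need MAD7. Where licences and target sites permit, use Cas9, which edits nearly three times as many genes when you try one guide and a few colonies each.

2. Remove SV40 and fuse one Set7 signal to the C terminus. This is the step that counts most. One hunch is that Set7 keeps the nuclear dose comfortable, though you could also suspect that SV40 gets buried or interferes with the enzyme.

3. Use a human-codon gene and note its source. Versions differ by as much as fourfold, and a host-optimized gene can fail outright with Set7.

4. Use a validated GUT1 guide, or test at least two, since some are inactive. Place 21-nucleotide spacers next to TTTN motifs in the gene's first quarter. Avoid CTTN, which hardly works at this locus.

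5. On each day, electroporate 100 ng of uncut plasmid and grow about 40 transformants in rich medium, where mutants can grow normally.

6. Stamp onto buffered minimal agar containing 1% glycerol and incubate for 48 hours at 28 °C. Report the fraction growing poorly, as glycerol use requires GUT1.

7. If editing or colony numbers disappoint, run the Cas9 parent against GUT1 to check your procedure. Our first stab at a remedy would be another coding sequence with each signal, because SV40 can win on a host-optimized gene.

8. Verify frameshifts in saved strains by sequencing. Around one MAD7-edited gene in three carries in-frame changes.

9. Deposit the plasmid with both days' frequencies, marked as GUT1 values because other loci often fall well short. Require fresh qualification whenever the gene is recoded.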